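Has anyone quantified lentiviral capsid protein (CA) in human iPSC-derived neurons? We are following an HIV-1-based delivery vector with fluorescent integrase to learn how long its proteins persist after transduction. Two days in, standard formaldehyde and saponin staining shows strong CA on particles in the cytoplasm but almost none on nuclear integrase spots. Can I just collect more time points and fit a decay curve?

First check that your antibody can reach nuclear CA. Bound CPSF6 can hide it while cytoplasmic particles stain perfectly. HeLa-derived cells need either PF74 or methanol to reveal it, while SupT1 and primary CD4+ T cells need both. I know of no validated recipe for neurons, so try neither, each and both.

Start with 15 µM PF74 versus DMSO on live cells for 2 hours at 37°C. Fix straight from drug in 4% formaldehyde for 15 minutes, wash, and use ice-cold methanol for 10 minutes. Rinse with PBS, block and stain. Make sure integrase stays fluorescent, CPSF6 leaves the spots and cytoplasmic CA is unaffected. Then cut the pulse to the minimum that works.

Pick spots in three dimensions by integrase, and divide their mean CA by the glass-bound particle average from identically stained DMSO wells. Check spots per nucleus against DMSO too, as labs disagree about drug-induced losses.

PF74 can also open capsids, expose DNA and push complexes out of speckles, so study those properties in untreated neurons.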